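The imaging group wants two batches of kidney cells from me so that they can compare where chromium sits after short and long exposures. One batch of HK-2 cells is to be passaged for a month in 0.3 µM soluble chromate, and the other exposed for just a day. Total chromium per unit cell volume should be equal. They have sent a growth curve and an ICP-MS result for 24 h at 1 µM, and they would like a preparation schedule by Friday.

Can I get the month's value from what they sent? Only by assuming that each cell keeps taking up chromium at its first-day rate, which forces the prediction upward. That assumption can fail badly. In A549 cultures the long-term level can be around a third of the one-day level, although chromate is renewed and growth slows. If kidney cells do anything similar, I would overload the short batch, and the images would confound duration with amount.

Support for that fraction is slim, its cause is unsettled, and I can't assume it for HK-2. What I can borrow is the order of work, with the long exposure first.

Weeks one and two will be a pilot at 0.3 µM, sampled weekly at a fixed density, medium volume and time after dosing. If the readings disagree, I'll continue until they level off. For each pellet I'll divide moles of chromium by cell number times mean cell volume.

My standards must reach well below the first-day level. The A549 guide of 60–100 times the medium would mean about 20–30 µM in cells, so I'll start broadly, with digest equivalents of 5–400 µM, and adjust to cover their test result.

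In week three I'll subtract untreated background from both readings, then multiply 1 µM by the pilot burden divided by the 24 h burden. I shouldn't be surprised by an answer under 0.3 µM. I'll expose cells for a day to a quarter, half, one, two and three times that estimate, harvest at the pilot's density, and interpolate the working dose.

Production comes next. I'll digest sister cultures from both batches at the final harvest to confirm that they agree. I'll also collect cells a day after a feed and just before the following one, plus spent medium, to reveal any peaks or depletion.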